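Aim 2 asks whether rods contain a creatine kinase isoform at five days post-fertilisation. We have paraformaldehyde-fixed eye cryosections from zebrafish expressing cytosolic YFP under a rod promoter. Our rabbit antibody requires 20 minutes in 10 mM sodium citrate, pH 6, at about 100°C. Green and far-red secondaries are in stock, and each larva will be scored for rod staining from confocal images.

Scoring will use far-red signal only. YFP can withstand boiling that quenches GFP, so green rods could reflect the reporter alone. We will outline rods using YFP and call them positive only if their far-red signal is absent from no-primary sections of the same line.

Because quenching varies between laboratories, we will first photograph unstained sections before and after retrieval at the planned exposure, with treated non-transgenic siblings defining background. The 488 channel will stay reserved for the reporter unless its fluorescence drops to that level.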